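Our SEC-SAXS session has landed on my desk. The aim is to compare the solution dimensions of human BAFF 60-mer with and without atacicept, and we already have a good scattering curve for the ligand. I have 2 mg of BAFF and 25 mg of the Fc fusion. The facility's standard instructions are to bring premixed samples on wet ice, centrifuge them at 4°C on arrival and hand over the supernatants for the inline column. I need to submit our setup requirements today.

The requirement that matters most is temperature. On ice, BAFF 60-mer with excess atacicept comes almost wholly out of solution. If I follow those instructions, I could throw away the complex and spend our beamtime measuring free receptor. The solid resembles a permanently crosslinked mass, but at room temperature it returns to intact, coated particles. I will therefore request a room-temperature sample holder, column, buffer and flow cell.

My preparation will go as follows.

1. I will exchange both proteins into 20 mM HEPES pH 8.2, 130 mM NaCl.
2. I need an atacicept mass equal to the BAFF mass times 2.5 times the ratio of receptor dimer to BAFF subunit molecular weights. That is about 21 mg, and a final volume of 0.7 ml puts the proteins near 30 and 3 mg/ml.
3. Before traveling, I will cool a drop and watch whether it clears on the bench. Only if it stays cloudy will I explore dilution, extra receptor or a monovalent partner.
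4. The main batch gets an hour on ice and a short spin at 4°C. The pellet is what I keep. The liquid carries off much of the spare receptor, and I will test it for BAFF before it goes.
5. I will dissolve the pellet in the same buffer at room temperature and clarify it in an uncooled centrifuge. The tube gets a label telling staff to keep it off ice.
6. We will use a 24 ml Superdex 200 Increase at 0.6 ml/min and analyze the peak ahead of free atacicept.
7. I will collect that peak unchilled, confirm both components by SDS-PAGE and stain some at about 20 µg/ml with 2% uranyl formate.

Those grids matter because aggregates share the void region and distort scattering. I want separate particles near 340 Å, compared with 220 Å for bare ligand. Recovery isn't established, so I should rehearse on a small scale at home.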